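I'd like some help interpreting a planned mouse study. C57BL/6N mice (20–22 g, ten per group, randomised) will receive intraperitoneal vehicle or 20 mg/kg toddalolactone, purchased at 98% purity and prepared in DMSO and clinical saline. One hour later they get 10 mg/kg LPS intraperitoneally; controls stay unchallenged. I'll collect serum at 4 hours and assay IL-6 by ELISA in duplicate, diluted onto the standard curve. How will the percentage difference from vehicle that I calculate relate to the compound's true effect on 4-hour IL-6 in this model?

A purity of 98% says nothing about endotoxin, which is worth a thought when a compound is injected before LPS. However, even if the entire impurity were endotoxin, it would add only 0.4 mg/kg to your 10 mg/kg challenge, and realistic contamination of a purified small molecule is orders of magnitude lower. One hour is also too short for such traces to establish appreciable tolerance.

Your percentage difference should therefore be a fair estimate of the compound's true effect on 4-hour IL-6 at this dose. Randomisation and the matching vehicle leave variation between mice as the main uncertainty, so report the ratio of geometric means with its confidence interval.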